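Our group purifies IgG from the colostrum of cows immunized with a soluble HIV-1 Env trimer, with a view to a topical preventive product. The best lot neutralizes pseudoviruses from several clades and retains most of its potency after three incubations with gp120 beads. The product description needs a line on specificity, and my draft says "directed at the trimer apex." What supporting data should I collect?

Your bead result cannot yet support that line, because it also fits antibodies to the V3-glycan/N332 supersite. In broad human plasma, up to roughly half of such responses largely escape gp120 adsorption, possibly through trimer preference or different glycans on the recombinant protein. Experience varies among laboratories, and immunized cattle may behave differently.

The essential data are titrations on single and double N332-supersite glycan knockouts, each paired with its parent pseudovirus. Include the doubles because a nearby glycan can substitute for the missing one. For purified IgG, calculate mutant IC50 divided by parent IC50. Shifts above twofold in more than three strains, preferably of different clades, support N332 dependence regardless of the beads.

Examine apex residues 160, 166, 169 and 171 in the same run. If neither set explains the potency, move on to interface mutants and competition with membrane-proximal gp41 peptide. Describe the lot by median shift and proportion of strains affected, allowing for mixed specificity. Record bead and mutant results together for each lot to learn whether adsorption predicts anything in this material.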